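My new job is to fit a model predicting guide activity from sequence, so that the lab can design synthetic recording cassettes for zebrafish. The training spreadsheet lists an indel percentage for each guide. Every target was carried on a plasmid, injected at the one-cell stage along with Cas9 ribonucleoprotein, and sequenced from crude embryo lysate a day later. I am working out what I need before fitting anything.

Injected plasmid seems to remain largely cytoplasmic, whereas editing is mainly nuclear. Each percentage is therefore roughly the nuclear editing multiplied by an unknown nuclear share, and my model could learn to call active guides inactive. I need new measurements first. I will request double the ribonucleoprotein used for chromosomal targets, with DNA taken only from nuclei, pelleted from a chilled homogenate and cleaned by two passes through a 1 M sucrose cushion. Since this approach is barely validated, we should also clone a proven endogenous target and confirm that plasmid and chromosome both acquire indels.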